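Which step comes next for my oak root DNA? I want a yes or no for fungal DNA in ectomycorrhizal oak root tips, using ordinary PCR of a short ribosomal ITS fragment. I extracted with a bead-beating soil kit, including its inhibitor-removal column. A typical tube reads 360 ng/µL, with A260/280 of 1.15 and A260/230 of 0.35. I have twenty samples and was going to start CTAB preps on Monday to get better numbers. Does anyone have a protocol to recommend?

Best answer: Run a PCR on what you have before making anything new. Compounds from phenolic-rich roots can wreck absorbance ratios without stopping polymerase at working dilution, and a short ribosomal target occurs in many copies. Having used inhibitor removal counts for more than those numbers. A CTAB prep can score a little better and give an empty lane.

Divide each reading by 20 to get its dilution factor. Your typical tube needs 18-fold, or 5 µL plus 85 µL of water. It probably holds less DNA than the instrument claims, but you need very little. Put 2 µL into a 25 µL reaction with your normal cycling, and keep every extract that gives a clear band of the right size while the no-template control stays blank.

If one fails, vary the template both upwards and downwards. Also add known amplifiable DNA to it, since suppression of that product indicates inhibition.

This advice rests on limited experience with coffee roots, so your trial is the check for oak. Success would not validate qPCR or community sequencing.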